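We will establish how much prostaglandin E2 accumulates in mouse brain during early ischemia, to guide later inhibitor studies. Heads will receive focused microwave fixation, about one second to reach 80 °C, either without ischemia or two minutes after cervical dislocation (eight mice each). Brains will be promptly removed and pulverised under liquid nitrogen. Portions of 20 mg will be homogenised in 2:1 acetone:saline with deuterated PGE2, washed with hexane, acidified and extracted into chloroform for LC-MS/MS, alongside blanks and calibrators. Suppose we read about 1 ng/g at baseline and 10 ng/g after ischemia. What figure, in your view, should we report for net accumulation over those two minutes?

The deuterated standard is added after microwave fixation, so it corrects for extraction losses but cannot reveal any PGE2 destroyed by heating. Could that make the accumulation look too small?

PGE2 can dehydrate to PGA2, but this is favoured by strong acid or alkali and by prolonged heating. Here the tissue is near neutral pH, reaches 80 °C in about a second, and is promptly removed and frozen. That is enough to denature the enzymes making PGE2, but should cause little chemical breakdown. Both groups also receive the same heating, so any fractional loss would scale both readings. Even a hypothetical 10% loss would only move the true difference from 9 to 10 ng/g, leaving the fold change intact. No correction is warranted.

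Report a net accumulation of about 9 ng/g of tissue over two minutes, a roughly tenfold rise from 1 to 10 ng/g. Give the confidence interval for the difference between the two groups of eight, and use that increment as the reference for the inhibitor studies.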